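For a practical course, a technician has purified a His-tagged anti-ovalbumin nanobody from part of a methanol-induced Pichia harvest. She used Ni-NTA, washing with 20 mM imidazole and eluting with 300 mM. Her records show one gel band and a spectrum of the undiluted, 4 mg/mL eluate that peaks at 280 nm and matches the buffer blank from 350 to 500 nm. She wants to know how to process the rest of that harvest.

Purify the rest exactly as before. An eluate's spectrum is the sum of contributions from the protein and whatever accompanies it. A nanobody absorbs near 280 nm, while the yellow pigment that sometimes follows secreted Pichia proteins through ordinary washes adds a broad band around 400 nm. Such a band would justify washing the bound protein with 1% LDAO detergent, however clean the gel. Here, sample minus blank is zero throughout that region, so there is no detectable pigment to remove. The imidazole wash is sufficient.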